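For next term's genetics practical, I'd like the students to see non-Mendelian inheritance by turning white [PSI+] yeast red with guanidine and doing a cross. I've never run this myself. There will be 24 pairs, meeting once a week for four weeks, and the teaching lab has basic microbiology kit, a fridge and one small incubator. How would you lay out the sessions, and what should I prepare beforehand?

I'd run the curing and the cross in parallel, and prepare sporulated cultures yourself, since doing everything in sequence won't fit into four weeks.

Get strong [PSI+] and [psi-] ade1-14 strains of opposite mating types, with complementary markers for selecting diploids. A red ade2 mutant crossed to a white ADE2 strain, both otherwise Ade+, makes a good Mendelian comparison.

1. In week one, students streak [PSI+] cells on YPD with and without 3 mM guanidine hydrochloride, to grow at 30°C. They also mix [PSI+] and [psi-] cells in a patch on YPD to mate.
2. In week two, they restreak treated and untreated colonies on quarter-strength yeast extract YPD, which gives a stronger red. They streak the mating patch and both parents on diploid selection medium containing adenine.
3. In week three, they score curing, noting that red persists without the drug. They streak their diploids on colour medium and plate random spores that you supply from the same cross.
4. In week four, they score the diploids and progeny. White diploids only show dominance. The non-Mendelian result is that nearly all haploid progeny are white, where a single nuclear gene would give half red.

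Rehearse everything about two months ahead. Sporulate diploids in 1% potassium acetate for five to seven days at about 25°C, and check for tetrads. Prepare spores with Zymolyase, which you may need to order, and vigorous vortexing in detergent. Surviving diploids are also white, so select against them, for example by using one can1 parent and plating on canavanine medium without arginine and with low adenine. If that proves fiddly, ask a yeast lab for dissected tetrad plates showing 4:0 and 2:2 segregation.

Allow about eight plates per pair, or 240 with spares, adding guanidine after autoclaving. Grow for three days at 30°C and refrigerate, which deepens the red. If the incubator is too small, give the guanidine plates and their controls priority. A week at room temperature works well for the rest, but at about 22°C, 3 mM guanidine can slow or stop growth, and curing needs cell division. If they won't fit, try 0.5, 1, 2 and 3 mM on the bench in your rehearsal and check for both single colonies and curing, as there may be no dose that gives both. Keep backup plates of every stage.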